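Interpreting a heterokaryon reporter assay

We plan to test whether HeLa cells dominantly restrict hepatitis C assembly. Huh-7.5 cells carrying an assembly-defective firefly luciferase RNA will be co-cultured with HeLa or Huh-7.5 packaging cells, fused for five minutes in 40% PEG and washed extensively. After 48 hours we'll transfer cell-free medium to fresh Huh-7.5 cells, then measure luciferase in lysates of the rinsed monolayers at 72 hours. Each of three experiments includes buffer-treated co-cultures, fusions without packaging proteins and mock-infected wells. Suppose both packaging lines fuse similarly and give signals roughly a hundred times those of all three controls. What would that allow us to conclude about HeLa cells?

Let's trace the signal. One cell supplies the reporter RNA and the other supplies the missing proteins, so particles should form only after fusion, in cytoplasm that contains the packaging cell's factors.

Could luciferase simply travel in the medium, released by PEG-damaged cells or in vesicles? It would need to survive in culture, remain after rinsing and account for nearly the whole signal at 72 hours. Firefly luciferase is unstable over that time, and our fusions without packaging proteins experience the same damage and leakage yet read a hundredfold lower. That rules out carryover as a meaningful explanation.

Could fusion dilute a HeLa inhibitor? It would to some degree, but a severalfold dilution should not erase a potent block. With similar fusion and similar output from the permissive Huh-7.5 partner, we have no sign of even a substantial partial one.

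We can conclude that HeLa–Huh-7.5 heterokaryons assemble and release infectious, single-round particles, so HeLa cells show no dominant restriction of those steps under these conditions. This doesn't show that HeLa cells could do it alone, because the Huh-7.5 partner may supply factors they lack.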